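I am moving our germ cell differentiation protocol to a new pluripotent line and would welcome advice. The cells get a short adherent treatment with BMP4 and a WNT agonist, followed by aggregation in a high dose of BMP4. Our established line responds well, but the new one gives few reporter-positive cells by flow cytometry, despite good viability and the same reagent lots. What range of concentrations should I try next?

Go downward, all the way to zero. After a pretreatment like yours, further BMP4 can suppress germ cell formation, although specification itself depends on BMP. Leave the pretreatment alone and compare no aggregate BMP4 with a twentieth, a quarter and all of your current dose, replicating each equally. Gate on undifferentiated and reporter-free cells. Never gate against the BMP4-free aggregates, which may be your most productive ones. Choose by percentage and by positive fraction times live cells per aggregate, then confirm germline markers. This behavior is not widely established, so test each line separately.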